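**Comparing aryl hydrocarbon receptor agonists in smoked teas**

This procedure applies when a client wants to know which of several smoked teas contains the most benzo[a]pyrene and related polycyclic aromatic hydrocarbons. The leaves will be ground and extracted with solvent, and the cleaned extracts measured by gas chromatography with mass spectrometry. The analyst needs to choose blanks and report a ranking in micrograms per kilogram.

1. **Use ordinary solvent and procedural blanks.** Special exposure fluids matter when these compounds are assessed in receptor reporter cells, where DMEM can create a large background that FBS suppresses unevenly. Here the instrument measures the compounds directly, without cells or culture medium, so that problem cannot arise.

2. **Add isotope-labelled internal standards before extraction.** They correct for losses during preparation.

3. **Carry a procedural blank and a spiked tea through each batch.** The blank reveals contamination from reagents or glassware, and the spike checks recovery.

4. **Run calibration standards across the expected range.** Follow the highest with a solvent blank to detect carryover.

5. **Confirm peaks by retention time and ion ratios.** Smoked tea contains other compounds that can interfere.

6. **Calculate the content.** Convert each analyte-to-standard area ratio to micrograms in the extracted portion using the calibration, and divide by that portion's mass in kilograms. When the blanks and recoveries meet the usual limits, rank the teas directly on those values.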